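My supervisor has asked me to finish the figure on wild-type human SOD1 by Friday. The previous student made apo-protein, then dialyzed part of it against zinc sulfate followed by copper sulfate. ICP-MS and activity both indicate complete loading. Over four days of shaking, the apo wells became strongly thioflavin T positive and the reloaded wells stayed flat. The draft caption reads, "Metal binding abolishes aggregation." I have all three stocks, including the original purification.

I should hold that caption until I have counted thiols and tested the original stock. Copper may have oxidized free cysteines during dialysis, which ICP-MS and activity would both miss.

I'll treat each stock at 0.5 mg/ml with fresh 5 kDa maleimide-PEG (3 mM, 1% SDS, pH 7, 37 °C, three hours) and run a gel. If reloaded chains shift less than the original ones, I'll check for +32 or +48 Da species and see whether reduction and desalting rescue labeling.

Then I'll shake the stocks with Teflon beads at 37 °C in 0.1 M TCEP, pH 7, where cell-metalated protein should start aggregating within about a day and a half. A reloaded aliquot, stripped again, goes in too.

If thiols survive and stripping restores aggregation, binding gets the credit. If not, I'll plot original versus apo and give measured occupancies, without claiming that oxidation is the proven cause.

For Friday, I'll write, "Reconstituted SOD1 showed no fluorescence increase over four days; binding has not been distinguished from modification during reconstitution."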